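A total can hide a strong response when its other components oppose the change or stay still.

Opposition occurs during alternating current stimulation of the cerebellum. Many thalamic neurons fire at two opposite points in each cycle, so averaging their spike phases makes tightly driven cells appear indifferent.

Dilution occurs in cartilage microtissues thawed straight into serum-free medium. Their surface cells can die, probably from an abrupt fall in the osmotic pressure of proteins, yet the larger living interior keeps overall viability high.

Exercise.

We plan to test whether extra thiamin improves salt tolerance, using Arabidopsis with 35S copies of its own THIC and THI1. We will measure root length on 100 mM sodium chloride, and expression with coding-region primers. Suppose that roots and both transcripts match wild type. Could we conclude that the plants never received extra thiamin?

Solution. No. Native and introduced transcripts can offset each other like the two firing peaks. We might dismiss the experiment as a failed manipulation when it actually shows extra thiamin failing to help. Measuring total vitamin B1 would invite dilution instead, because abundant pyrophosphate overshadows free thiamin as the interior overshadows the surface.

These plants can combine normal transcript totals with a more than tenfold gain in free thiamin. Both native genes appear to be suppressed, although THI1 lacks the riboswitch that represses THIC. Before interpreting the roots, assay each transgene specifically, with wild type as a blank, and quantify thiamin, monophosphate and pyrophosphate individually under the same salt treatment.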